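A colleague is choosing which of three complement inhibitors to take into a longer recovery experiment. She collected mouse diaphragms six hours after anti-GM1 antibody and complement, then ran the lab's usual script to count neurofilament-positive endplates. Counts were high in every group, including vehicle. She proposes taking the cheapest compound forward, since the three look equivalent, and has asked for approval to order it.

Rescore the images for continuous terminal branching before choosing a compound. At this stage, injured neurofilament can break apart yet remain stained, so the script may be calling damaged terminals preserved in every group. Have someone blind to treatment label at least 100 bungarotoxin-selected endplates per mouse as normal, fragmented or absent, using uninjured tissue as the reference. Compare the inhibitors on each mouse's percentage of normal, continuous terminals out of all three classes. Bright fragments count as injury. The present counts cannot show that the compounds are equivalent.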